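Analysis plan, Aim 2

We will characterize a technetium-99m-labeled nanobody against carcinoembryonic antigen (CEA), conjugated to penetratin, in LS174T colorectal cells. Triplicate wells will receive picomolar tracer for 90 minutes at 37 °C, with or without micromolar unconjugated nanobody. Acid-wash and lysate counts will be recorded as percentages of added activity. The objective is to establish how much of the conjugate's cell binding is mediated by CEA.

The customary first choice would be total minus blocked binding on LS174T. We will report that only as "blockable" and will not present it as a lower limit, because unconjugated nanobody can also suppress a penetratin conjugate's binding to antigen-negative cells.

Each run will therefore include CEA knockout cells, with and without blocker, at the same cell amount and under the same incubation conditions. The primary endpoint will be:

(LS174T total − LS174T blocked) − (knockout total − knockout blocked).

Its uncertainty will incorporate all four terms. Dividing the endpoint by LS174T total will give the CEA-mediated fraction.

A run will be accepted if peptide-free tracer, tested in parallel, is almost fully blocked on LS174T and shows minimal knockout binding. Should the conjugate's blocked residual be greater on LS174T than on the knockout, we will titrate blocker on both and designate the endpoint approximate.

Prior evidence for displaceable background is slight, and this estimator has not been validated. We will accordingly report the knockout reduction separately. If there is none, conventional subtraction will be sufficient.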